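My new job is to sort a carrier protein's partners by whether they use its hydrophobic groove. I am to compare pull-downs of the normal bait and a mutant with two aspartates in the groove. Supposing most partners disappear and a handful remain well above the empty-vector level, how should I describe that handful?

I couldn't call them groove-independent yet. In cells overexpressing TRC40, golgin-84 tolerates groove aspartates, possibly through attraction to its transmembrane histidine, but binds much less with lysines. My carrier might hide such partners too. I need lysines at the same positions, then parallel blots of empty vector, parent and both mutants, normalized to bait. Every survivor gets tested, histidine or not. Those that both mutants hold above background I'll list as candidates for another site, and those that drop with either I'll call groove-sensitive.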